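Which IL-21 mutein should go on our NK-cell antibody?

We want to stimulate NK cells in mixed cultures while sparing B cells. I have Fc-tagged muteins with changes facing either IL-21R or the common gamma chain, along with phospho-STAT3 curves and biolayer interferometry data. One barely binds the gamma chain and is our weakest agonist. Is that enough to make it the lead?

No, first find out whether it still sticks to cells bearing the complete receptor. With its IL-21R interface intact, it may bind NK cells and B cells quite well. Your antibody would then duplicate an attachment that already works, while B cells could soak up the fusion. Anchoring is most likely to help when attachment itself is broken.

Run a flow titration of the Fc-tagged muteins, without the NK antibody, on cells expressing both chains. Include wild type, go high enough to saturate it, and subtract the signal from receptor-negative cells. Confirm the pattern on primary cells. Your shortlist should contain muteins that barely stain but still induce phospho-STAT3 at high concentrations. Use interferometry only to identify the damaged interface.

Then put each on your NK antibody and on an irrelevant one. The control EC50 divided by the targeted EC50 is your gain, and it should disappear on antigen-negative cells or with excess blocking antibody. Do run that check, because this reasoning comes from sparse IL-12 evidence and IL-21 could differ.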